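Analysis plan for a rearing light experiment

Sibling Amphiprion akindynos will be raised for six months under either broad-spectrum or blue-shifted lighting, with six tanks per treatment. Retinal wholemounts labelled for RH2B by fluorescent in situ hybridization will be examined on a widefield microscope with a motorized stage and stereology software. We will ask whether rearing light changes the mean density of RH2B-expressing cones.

The primary outcome will be double cone density in one fixed, unhybridized retina per fish, with the side chosen at random. Fluorescent cell density will not serve as the outcome, because in this species it is typically lower and more variable between animals, which would weaken the treatment comparison. The discrepancy has yet to be quantified or explained, and stereological sampling cannot recover cells that are absent or unlabelled.

The other retina will be hybridized to verify, in well-labelled fields from both treatments, that RH2B occupies one member of virtually every double cone. Where it does, each pair will represent one RH2B cone. If a treatment restricts RH2B to a subset, we will multiply local pair density by the positive fraction in matching, well-labelled fields and report the product as an unvalidated estimate.

An observer blind to treatment will count pairs on a systematic grid with a random start. Treatments will be compared using tank means derived from the unhybridized retinas, adjusted for body length.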